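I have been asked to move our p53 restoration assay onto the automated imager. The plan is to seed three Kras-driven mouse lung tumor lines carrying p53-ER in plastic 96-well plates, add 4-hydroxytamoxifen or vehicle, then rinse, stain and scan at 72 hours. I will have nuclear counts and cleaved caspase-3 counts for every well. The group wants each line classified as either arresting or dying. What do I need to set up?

My main addition has to be a Matrigel arm. In lines like these, p53 slows growth in either format, yet apoptosis at 72 hours shows up only in the gel. Scanning more rinsed wells won't protect me from wrongly writing "arrest only."

I'll embed each line in 3:2 Matrigel and DMEM/F12 beside the usual plates, give both 100 nM 4-hydroxytamoxifen or vehicle, and image through the gel's depth. Cells without p53-ER will control for drug toxicity.

Does the gel allow death, or just hold dying cells that my rinse would remove? That is unsettled, and labs disagree about the gap itself, so I need my own check. At 24, 48 and 72 hours, I'll score the caspase-positive fraction against vehicle in gels, rinsed wells, and wells pooled with all their floating cells, including those from medium changes.

If rinsed wells match the gels' rise, plastic will do. If they match only with floating cells, I'll always collect those. If a gap persists, both formats stay. I'm booking the imager for both.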